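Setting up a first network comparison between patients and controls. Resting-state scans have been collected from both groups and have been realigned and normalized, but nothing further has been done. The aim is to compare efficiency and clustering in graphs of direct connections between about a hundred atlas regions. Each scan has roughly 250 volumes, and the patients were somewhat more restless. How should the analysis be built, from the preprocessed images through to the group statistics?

I'd use graphical lasso partial correlations, compared at matched density. They approximate direct connections, and 250 volumes are too few to estimate them well for 100 regions without regularization.

Extract regional means from unsmoothed images, dropping poorly covered regions for everyone. In one regression, remove 24 motion terms, five components each from white matter and CSF, the global signal, and drifts below 0.008 Hz, censoring volumes with framewise displacement above about 0.3 to 0.5 mm. Sparse lasso graphs can still track motion, and regressing out the global signal before fitting tends to reduce this, whereas adding it as a node may do nothing. Skip low-pass filtering, which costs degrees of freedom. Exclude people with under five minutes left, fixing these rules before seeing results.

Standardize the series and fit each person with one common penalty, such as the median cross-validated value, provided it leaves enough edges. Convert the precision matrices to partial correlations and keep the strongest positive edges at densities of 5 to 15%. Ledoit-Wolf shrinkage is a good alternative if fits fail to converge. Compute binary global efficiency and mean clustering, normalize against 100 degree-preserving random graphs, and average across densities.

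Test group differences with 5,000 permutations, adjusting for age, sex and mean displacement and correcting for the two metrics. Also report results without global signal regression, since it can distort group differences.

Motion is your main threat, since censoring also leaves patients with less data. Repeat the analysis in a motion-matched subset with equal volume counts, and check whether the metrics still track displacement within each group, at each density in both versions.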